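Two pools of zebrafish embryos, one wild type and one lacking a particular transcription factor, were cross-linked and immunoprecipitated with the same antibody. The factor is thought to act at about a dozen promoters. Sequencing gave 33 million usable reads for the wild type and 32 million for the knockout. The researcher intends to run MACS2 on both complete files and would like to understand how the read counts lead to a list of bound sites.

Begin with the origin of the reads. Both libraries contain background fragments, while only the wild type contains fragments recovered through the factor. With so few sites, nearly all reads in either library are background.

Let T and C be the ChIP and control totals. If a window captures a fraction b of background reads, its expected counts without binding are bT and bC. An observed control count c therefore estimates b as c/C, and predicts a ChIP background of λ = cT/C.

Reads are sampled approximately independently, so an observed ChIP count k can be assessed by the Poisson probability of at least k reads given λ. MACS2 follows this logic, estimating background over wider windows, scaling the larger library down, and correcting for multiple testing.

The step needing care is the scaling. When T/C is around ten or more and sites are scarce, scaling can lose peaks that actual subsampling retains, perhaps half of them. The evidence is slim and the mechanism uncertain. In that situation, one compares the full call with several random subsets near control depth, then tests completeness by filtering relaxed calls on irreproducible discovery rate.

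Here T/C is 33/32, or about 1.03. The counts are already comparable, and a subset at control depth would be almost the whole library. The standard procedure follows.

1. Estimate fragment length L by strand cross-correlation, because reads mark only fragment ends.
2. Run `macs2 callpeak -t wt.bam -c ko.bam -g G -q 0.05 --nomodel --extsize L` on all reads, where G is the effective zebrafish genome size.
3. Assess relative strand correlation. Having under 1% of reads in peaks is unsurprising when background dominates.
4. Inspect both tracks at peaks and related genes, listing any visual additions separately.
5. Confirm the sites in an independent pool of embryos, since counting statistics cannot exclude preparation artifacts.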